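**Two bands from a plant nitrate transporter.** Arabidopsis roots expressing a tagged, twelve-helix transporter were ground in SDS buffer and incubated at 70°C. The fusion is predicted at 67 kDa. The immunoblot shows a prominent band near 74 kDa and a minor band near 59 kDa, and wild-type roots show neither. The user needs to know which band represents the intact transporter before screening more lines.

Picking the prominent band could mean scoring an artifact while dismissing the intact protein as a fragment. Multipass monomers often migrate below prediction, even with glycans attached. Heated SDS extraction can turn the bulk of them into a crisp aggregate band only about a quarter higher, and dropping to 65°C may not prevent it.

**Remedy.** Disrupt fresh roots in the cold with protease inhibitors, clear the debris, and pellet membranes at 100,000 g for 30 minutes at 4°C. Extract overnight at 4°C with 1% dodecyl maltoside in buffered saline plus inhibitors. Respin, then denature the supernatant in reducing SDS buffer overnight at room temperature. Blot it next to a hot SDS extract of the same roots.

**Interpretation.** Treat the upper band as a probable aggregate if it gains while the lower fades in the hot extract. It should also build up in mild extract kept at 37°C for up to 2.5 hours. A band indifferent to handling may be a modified form. Spacing varies among proteins, so rely on your own comparison, and confirm full length by mass spectrometry.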